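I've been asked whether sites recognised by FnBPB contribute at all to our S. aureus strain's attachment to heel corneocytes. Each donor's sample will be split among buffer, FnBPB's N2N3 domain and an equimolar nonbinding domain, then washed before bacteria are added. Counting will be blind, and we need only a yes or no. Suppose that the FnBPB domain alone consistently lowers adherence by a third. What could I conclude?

Donor variation is the obvious worry, but every donor supplies all three treatments.

More interesting is that the blocker and the bacteria carry the same protein. A blocker that sticks to itself can recruit the cells it was meant to exclude. FnBPB's domain may do this, since it can leave corneocyte counts unchanged while clumps appear, making a real ligand look irrelevant.

That could well be happening here too. However, recruitment adds bacteria, so it misleads by hiding inhibition. I'm supposing that inhibition shows up anyway. Any bridging would mean that the true blocking effect is larger than a third, and nobody is asking for its size.

I can therefore run the plan as written and read that result in the ordinary way. With the nonbinding domain having no effect, I'd report that yes, sites covered by the FnBPB domain contribute to attachment.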